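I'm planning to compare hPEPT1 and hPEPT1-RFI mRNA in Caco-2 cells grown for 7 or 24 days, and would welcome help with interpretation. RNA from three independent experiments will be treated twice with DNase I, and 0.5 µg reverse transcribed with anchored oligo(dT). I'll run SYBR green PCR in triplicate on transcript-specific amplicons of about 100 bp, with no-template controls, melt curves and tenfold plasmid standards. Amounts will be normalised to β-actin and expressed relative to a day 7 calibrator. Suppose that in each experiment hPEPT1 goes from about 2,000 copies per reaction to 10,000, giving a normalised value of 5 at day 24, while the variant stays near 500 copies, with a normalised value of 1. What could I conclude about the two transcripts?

Your plasmid standards give copies per reaction from a fixed RNA input, and normalisation gives amounts relative to β-actin, so you have two views of the same change.

Caco-2 cells differentiate and remodel their cytoskeleton between days 7 and 24, so it is reasonable to ask whether β-actin itself shifts. For it to create the apparent induction, it would have to fall about fivefold. Your numbers exclude that. hPEPT1 rises from 2,000 to 10,000 copies before normalisation, and the normalised change is also fivefold. The variant is flat both ways. β-actin must therefore have been essentially constant per reaction. A difference in RNA input or reverse transcription is also a poor explanation, since it would have to recur in three independent experiments while leaving both β-actin and the variant apparently unchanged.

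The comparison between the two transcripts does not depend on β-actin at all, because they are measured in the same cDNA and the reference cancels out. Their ratio moves from about 4:1 to about 20:1. Those absolute ratios are approximate, as transcripts can be reverse transcribed with different efficiencies, but a constant bias would leave the fivefold shift intact. That shift corresponds to roughly 2.3 cycles, well beyond ordinary replicate scatter, and 500 copies is comfortably quantifiable with clean melt curves and no-template controls.

You could conclude that the two transcripts are regulated differently as the cultures mature. Steady-state hPEPT1 mRNA rises about fivefold between days 7 and 24, while hPEPT1-RFI mRNA stays about the same. hPEPT1 is the more abundant at both times, and the variant falls from roughly 20% to roughly 5% of their combined total because hPEPT1 increases.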